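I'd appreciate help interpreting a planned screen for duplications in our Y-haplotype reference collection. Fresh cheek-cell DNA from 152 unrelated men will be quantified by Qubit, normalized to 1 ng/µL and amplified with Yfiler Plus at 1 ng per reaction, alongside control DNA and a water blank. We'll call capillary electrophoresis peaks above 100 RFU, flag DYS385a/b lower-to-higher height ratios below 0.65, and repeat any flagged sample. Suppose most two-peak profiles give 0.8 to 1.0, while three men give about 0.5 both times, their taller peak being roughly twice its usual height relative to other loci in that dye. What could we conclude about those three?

Those three men most likely carry an extra copy of DYS385, giving three copies in all, with two sharing the repeat length of the taller peak.

Peak height roughly follows template copy number. Two copies of one length and one of another should give a ratio near 0.5, well apart from your usual 0.8 to 1.0. Random imbalance is modest with 1 ng of fresh DNA and would be unlikely to reproduce the same ratio on repeat.

A primer-site variant could also give a repeatable imbalance, but it would lower the affected peak and leave its partner at about normal height. Your taller peak has doubled relative to the other loci in its dye, which points to a gain.

You can record them as probable duplications, listing the taller allele twice, for example 11,11,14. Three of 152 is about 2%, a minimum for the collection because this ratio only detects duplications that leave two unequal peaks. Any three-peak profiles should be counted separately.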